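Why should identical worms respond differently to identical heat shocks? Nematodes raised at 20°C usually form large stress granules in the gonad core, whereas those raised at 24°C seldom do. Acclimation is possible, but the mechanism is unknown. Warm rearing, chosen to keep reporter genes active, shows how a helpful maintenance condition can alter a later response.

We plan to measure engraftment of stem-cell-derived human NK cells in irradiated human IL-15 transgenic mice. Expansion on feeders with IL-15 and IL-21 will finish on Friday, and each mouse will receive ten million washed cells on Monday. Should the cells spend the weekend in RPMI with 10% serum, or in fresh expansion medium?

This is another maintenance choice whose effects may reach into the experiment.

- Rearing temperature matches the weekend medium.
- Keeping reporters active matches keeping cells potent.
- Heat shock matches transfer.
- Missing granules match an altered response, which here may harm the host.

Expanded human NK cells kept in cytokines until harvest can cause weight loss within 24–48 hours, severe with some donors and probably due to activation. Stem-cell-derived cells may do so too, costing animals before engraftment is scored, but this needs checking. Whereas the worms should avoid warm rearing altogether, NK cultures may need only their final days changed.

Favour the RPMI. A 2–4 day cytokine-free rest can prevent expanded NK cells from causing weight loss and releasing IFN-γ, without evident loss of engraftment or antibody-dependent killing. Wash on Friday, reseed at about one million per mL, and add no cytokines. On Monday, CD69 should be lower, with viability and CD16 maintained. Because this cell source may rest differently, begin with a few mice, looking for steady daily weights, little plasma human IFN-γ and persistence at three weeks.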